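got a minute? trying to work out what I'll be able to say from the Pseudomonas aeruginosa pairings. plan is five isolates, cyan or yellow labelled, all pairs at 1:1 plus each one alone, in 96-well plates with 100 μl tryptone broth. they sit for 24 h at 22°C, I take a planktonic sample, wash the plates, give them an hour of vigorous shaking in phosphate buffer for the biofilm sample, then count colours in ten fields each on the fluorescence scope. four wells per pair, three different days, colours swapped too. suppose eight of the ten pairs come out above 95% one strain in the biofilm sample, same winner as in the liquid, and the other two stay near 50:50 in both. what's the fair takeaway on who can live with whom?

Moving from 1:1 to above 95% requires at least a nineteenfold advantage, or a little over four doublings. A dilute inoculum might manage roughly eight to ten doublings in a day at 22°C, so this is a large competitive difference. The colour swaps exclude the label as its cause, and the solo wells will show whether any loser simply grows or attaches poorly.

One concern is that shaking releases mainly loose or outer cells, leaving a firmly attached strain undercounted. To turn an evenly mixed biofilm into a 95% result, however, release would have to differ about nineteenfold, and favour the liquid's winner in all eight pairs. The planktonic sample involves no release step and gives the same answer, including for the two balanced pairs. Recovery bias could shift the percentages, but it is unlikely to create this pattern in thin, day-old biofilms.

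The other question is how much 50:50 establishes. Those pairs could be close relatives, mutually resistant to each other's pyocins, or just evenly matched. Provided the mixed wells grew normally, they tolerate one another over this period. A single starting ratio and time point cannot show that either would recover from being rare, but that matters only for a claim of stable, long-term coexistence.

The fair takeaway is that most of these isolates do not share a well evenly: in eight of ten pairings one largely displaces the other, and the biofilm offers no evident refuge from the outcome in the liquid. The remaining two pairs coexist for 24 hours from an equal start in static tryptone broth. The losers are strongly outcompeted, though not necessarily eliminated, and the counts alone do not say how. If they grow well alone, direct antagonism becomes the likeliest explanation.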